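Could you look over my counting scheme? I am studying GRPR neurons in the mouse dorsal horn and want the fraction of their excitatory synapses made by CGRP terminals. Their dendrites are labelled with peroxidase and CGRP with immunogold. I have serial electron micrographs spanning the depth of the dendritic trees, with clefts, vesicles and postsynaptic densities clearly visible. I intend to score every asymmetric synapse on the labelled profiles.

Go ahead as planned. GRPR neurons are undercounted when synapses are identified by Homer immunostaining, which is weak at many of their contacts. That is why confocal counts on these cells need viral PSD95-tagRFP. You are recognising synapses by ultrastructure, so Homer staining has no bearing on your total.

Follow each asymmetric synapse through adjacent sections so that you count it once. For each mouse, divide the number made by gold-labelled terminals by all asymmetric synapses found on the labelled dendrites. Your existing material is suitable for this.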